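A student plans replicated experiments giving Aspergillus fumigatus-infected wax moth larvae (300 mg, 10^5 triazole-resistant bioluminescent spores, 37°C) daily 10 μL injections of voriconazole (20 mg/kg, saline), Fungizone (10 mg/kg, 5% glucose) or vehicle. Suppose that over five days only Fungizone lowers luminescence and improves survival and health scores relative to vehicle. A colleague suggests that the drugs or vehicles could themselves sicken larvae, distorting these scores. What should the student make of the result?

Your colleague's concern is worth putting into numbers. Each larva receives 6 μg of voriconazole, or 3 μg of amphotericin B with roughly 2.5 μg of deoxycholate, per day. Each injection is about 3% of body mass, and the vehicles are roughly isotonic, supplying 0.5 mg of glucose or 0.09 mg of salt. These are modest loads, and vehicle controls share the injection injury.

Direction matters too. Fungizone toxicity would worsen health and survival, so it could shrink the benefit but hardly create it. Voriconazole toxicity could conceal a survival benefit, but an effective drug should still lower luminescence, and it did not. Uninfected, drug-treated larvae would measure any mild toxicity, but are unlikely to change the reading.

Voriconazole might also be cleared between doses. Its initial concentration, averaged over the body, is roughly 20 mg/L, well above the inhibitory concentrations for susceptible strains, though troughs could be much lower. You would need a susceptible strain responding to this regimen to attribute the failure solely to resistance.

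Take the result as it stands: at these doses, Fungizone reduces fungal burden and protects the larvae, while voriconazole does not, as expected for a triazole-resistant strain. Drug or vehicle toxicity does not plausibly explain that pattern.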